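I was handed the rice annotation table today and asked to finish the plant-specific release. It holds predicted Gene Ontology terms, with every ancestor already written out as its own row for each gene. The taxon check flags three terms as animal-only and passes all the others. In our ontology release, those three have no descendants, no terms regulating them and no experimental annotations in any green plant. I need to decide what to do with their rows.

I should simply delete the rows for those three terms. Pruning loses plant biology when a forbidden term has descendants or regulators that curators use for plants, and that would make me build an allowed set upward from experimental evidence. These three have nothing beneath them, nothing regulating them and no plant evidence of their own, so nothing valid goes with them. Their acceptable ancestors are already listed for each gene, which means remapping would add nothing. I will record the deletions, rerun the taxon check and release the table.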